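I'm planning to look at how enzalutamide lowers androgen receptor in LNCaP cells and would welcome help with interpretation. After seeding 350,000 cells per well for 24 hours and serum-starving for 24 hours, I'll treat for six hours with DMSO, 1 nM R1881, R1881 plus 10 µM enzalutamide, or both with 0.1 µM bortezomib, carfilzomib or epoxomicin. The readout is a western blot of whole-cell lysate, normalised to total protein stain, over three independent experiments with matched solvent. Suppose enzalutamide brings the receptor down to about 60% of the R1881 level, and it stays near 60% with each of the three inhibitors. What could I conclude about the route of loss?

The amount of androgen receptor in a whole-cell lysate reflects the balance between synthesis and removal, so movement between nucleus and cytoplasm should not change it. R1881 stabilises the receptor, and enzalutamide competes for the same pocket. If the resulting loss ran mainly through the proteasome, blocking the proteasome should bring the band back towards the R1881 level.

A failure to rescue is only informative if the inhibitors worked, so it is worth asking whether 0.1 µM for six hours is enough. That would be a low dose of MG132, but your three compounds are much more potent. They enter cells readily and inhibit the chymotrypsin-like site at nanomolar to tens of nanomolar concentrations, typically within an hour or two, and carfilzomib and epoxomicin bind irreversibly. Some proteolysis will persist through the other catalytic sites, but a mainly proteasomal loss should still be at least partly slowed. It is unlikely that three compounds from two chemical classes would all leave it untouched. Probing the same lysates for accumulated ubiquitin conjugates would document the inhibition.

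If the receptor stays near 60% with all three, you could reasonably conclude that the enzalutamide-induced decrease is largely independent of the proteasome in these cells over these six hours. Report each inhibitor's difference from R1881 plus enzalutamide with its confidence interval. Three consistent experiments should reveal a return to 90 or 100%, although a western blot could easily miss a rescue of a few percentage points.

The result would leave open which route is responsible. Lysosomal degradation, cleavage by another protease and reduced synthesis would all fit. To distinguish them, I would next try bafilomycin A1 in the same design, measure receptor mRNA, and run a cycloheximide chase to see whether enzalutamide shortens the protein's lifetime.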